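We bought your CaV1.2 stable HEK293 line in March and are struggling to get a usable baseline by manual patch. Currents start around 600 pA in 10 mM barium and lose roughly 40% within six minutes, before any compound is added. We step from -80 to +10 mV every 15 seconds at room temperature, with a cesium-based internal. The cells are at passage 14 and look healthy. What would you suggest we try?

This looks most like CaV1.2 rundown as the pipette dialyzes the cell. Your starting current suggests adequate expression, so I'd work through these in order.

1. Check the internal. Include 4 to 5 mM MgATP, 0.3 mM GTP and 10 mM EGTA, adjusting to pH 7.2 after adding nucleotides. Thaw an aliquot daily and keep it on ice. Adding 5 to 10 mM phosphocreatine helps sustain ATP.

2. Test for accumulating inactivation by pausing for two minutes. If current recovers, hold at -90 mV and use 20 to 50 ms steps every 30 seconds.

3. Track access resistance and compare early and late I-Vs. Rising resistance suggests resealing, while a shifted peak means voltage drift contributes. With stable access, slightly smaller pipettes, around 3 to 4 megohms, can slow washout.

4. If the loss persists, use perforated patch with about 200 micrograms/mL amphotericin B, allowing 10 to 20 minutes for access.

Rundown often slows, so allow five minutes, then require less than about 2% loss per minute before dosing. Interleave time-matched vehicle cells and finish with 10 micromolar nifedipine to define the L-type current. Keep the holding potential consistent across compounds, since it affects potency.

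If perforated recordings also fade, try an earlier vial and send us the lot number, solution recipes and a few time courses.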